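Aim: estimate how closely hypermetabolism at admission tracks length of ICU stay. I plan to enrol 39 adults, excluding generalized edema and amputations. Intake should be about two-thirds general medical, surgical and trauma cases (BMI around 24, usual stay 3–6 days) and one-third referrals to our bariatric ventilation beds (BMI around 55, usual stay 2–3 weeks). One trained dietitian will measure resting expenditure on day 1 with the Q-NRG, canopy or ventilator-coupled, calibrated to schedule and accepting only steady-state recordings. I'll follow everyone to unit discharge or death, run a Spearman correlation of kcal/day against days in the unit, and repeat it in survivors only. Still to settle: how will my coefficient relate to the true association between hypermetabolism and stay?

Let's sketch the scatterplot, with kcal/day across and days in the unit upwards. We have about 26 general patients at roughly 1,500–1,900 kcal/day, staying 3–6 days. Then we add 13 bariatric patients at roughly 2,200–2,800, staying two to three weeks. They sit at the upper right even if nobody is hypermetabolic, because larger bodies expend more energy.

How much correlation could that create? If the groups separate completely on both axes, with no relationship inside either, we get a Spearman coefficient of about three times one-third times two-thirds, or 0.67. Overlap might bring that to roughly 0.4–0.6, still a convincing result produced by size and referral route alone.

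We might also worry that early deaths give very sick patients short stays. The survivor analysis helps us gauge that, but it leaves both clusters in place.

Could we divide by weight? Fat expends little energy, so we would get roughly 15 kcal/kg in the bariatric group against 24 in the others, and manufacture a negative correlation instead.

So we should expect the coefficient to be substantially more positive than the true association, and sizeable even if that is zero. We should define hypermetabolism as measured over predicted expenditure, using an equation reasonably suited to obesity, such as Mifflin–St Jeor. Because prediction error can also differ between groups, we then correlate that ratio with stay within each stream, or use a partial Spearman correlation adjusted for stream. That estimate will be imprecise, but it addresses the intended question.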